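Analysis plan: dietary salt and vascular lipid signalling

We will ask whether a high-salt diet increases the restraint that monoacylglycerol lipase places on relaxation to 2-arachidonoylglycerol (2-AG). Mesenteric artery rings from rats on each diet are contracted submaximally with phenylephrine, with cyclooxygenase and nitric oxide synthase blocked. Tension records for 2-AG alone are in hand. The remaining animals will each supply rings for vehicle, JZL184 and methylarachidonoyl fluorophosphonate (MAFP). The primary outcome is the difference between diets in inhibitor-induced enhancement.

Pretreatment will be 300 nM JZL184 or 30 nM MAFP for 40 minutes. Both bind covalently, so inhibition accumulates at low concentrations. The 1–10 µM customary in cell work can itself relax these arteries, and a dietary difference in that relaxation could be misread as a difference in lipase activity.

The threshold for this effect is poorly documented. For each diet, we will therefore first follow contracted rings with inhibitor alone or vehicle for the length of a full curve. If the inhibitor lowers tone in either group, we will reduce it in both. We will not compensate with extra phenylephrine, which would leave the confound in place.

Responses to cumulative 2-AG, from 1 nM to 10 µM, will be expressed as 100 × (contracted tension − current tension)/(contracted tension − baseline tension). We will compare each rat's inhibitor-minus-vehicle difference between diets, using pEC50 if curves plateau and area under the curve otherwise.

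Because inhibition may be incomplete, absent enhancement will prompt an enzyme activity check or longer incubation before any increase in concentration.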